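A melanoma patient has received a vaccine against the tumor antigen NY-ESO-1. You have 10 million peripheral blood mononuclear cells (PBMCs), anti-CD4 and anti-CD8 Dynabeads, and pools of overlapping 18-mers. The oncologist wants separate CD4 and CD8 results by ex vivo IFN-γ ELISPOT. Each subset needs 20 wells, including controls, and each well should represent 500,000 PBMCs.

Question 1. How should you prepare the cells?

Separate the whole sample once with anti-CD8 beads and plate both fractions. The bound cells, beads still attached, supply the CD8 assay, and the unbound cells supply the CD4 assay. Resuspend each in 2 ml and plate 100 µl per well for 24 hours. Bound CD8 cells need no added antigen-presenting cells and give about as many spots as CD4-depleted PBMCs. Depleting two halves and discarding the beads would fill only ten wells per subset.

Question 2. Would anti-CD4 beads serve equally well?

No. CD4 cells plated on beads may give only a third as many spots, possibly because they need accessory cells. Keep them unbound.

Question 3. How much peptide should each fraction receive?

Use 3.3 µg/ml of each peptide for CD8 wells and 0.33 µg/ml for CD4 wells. The low dose can miss CD8 responses to 18-mers, while the high dose may cut CD4 counts roughly threefold. Evidence for both CD4 losses is thin, and sensitivity to weak CD8 responses is uncertain. In known responders, titrate both fractions and compare bound CD8 cells with CD4-depleted PBMCs.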